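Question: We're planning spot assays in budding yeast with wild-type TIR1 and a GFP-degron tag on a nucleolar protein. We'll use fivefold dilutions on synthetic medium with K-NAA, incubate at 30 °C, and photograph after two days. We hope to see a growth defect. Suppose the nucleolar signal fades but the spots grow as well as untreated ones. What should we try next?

Best answer: Notice that you would have tried only one of the available ways of throwing the switch, and judged it by something other than growth. Losing a visible signal doesn't guarantee losing a function, as detection has limits. It therefore can't certify that a second activator would give the same result.

In your assay, faded GFP would make K-NAA look fully effective. You might abandon a protein that matters for growth, or spend weeks rebuilding a usable strain.

I would change the auxin first. In C. elegans, IAA and K-NAA can produce different phenotypes from one tagged protein, including arrest with one and none with the other. Fluorescence loss doesn't predict the difference, which remains unexplained, and the stronger compound varies with the target. That is why a worm negative needs testing on each at 4 mM. Whether your yeast behaves similarly is an open question, and the worm dose may not transfer.

Find the highest dose of each that leaves your TIR1-only parent growing normally, bearing in mind that IAA itself can inhibit yeast. Then spot both strains on four plates: IAA, matched ethanol, K-NAA and plain medium. Verify depletion under each auxin, and pursue any reproducible defect specific to the tagged strain, even if only one auxin reveals it.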